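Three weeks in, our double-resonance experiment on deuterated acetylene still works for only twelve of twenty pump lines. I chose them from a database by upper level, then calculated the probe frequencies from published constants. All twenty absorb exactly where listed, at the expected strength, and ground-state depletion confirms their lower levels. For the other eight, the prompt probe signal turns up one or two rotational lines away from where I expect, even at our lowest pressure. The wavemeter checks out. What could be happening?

My best bet is that those eight lines reach a different upper J from the one you used to calculate the probe. Your checks confirm positions, strengths and lower levels, but a database can have all three right and still give the wrong branch. From a given lower level, P, Q and R transitions reach J values one or two apart, just the offsets you see. A prompt signal at low pressure also argues against collisional transfer.

Check your import first. HITRAN-style records for linear molecules give the branch and lower J, so upper J is one less for P, the same for Q and one more for R. Reading lower J as upper puts you one line out, while swapping P and R puts you two out. If your reading is right, test the catalogue labels for all twenty. Add each position to its lower-state energy and see which allowed upper level matches, using independent term values. If the database's parent list is available, find the lines there by lower state, wavenumber and intensity, and compare upper labels.

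The quickest experimental test is to hold the pump on one troublesome line and find both the P and R probe transitions. Their separation is approximately 4B(J + 1/2), with B for the final state, which gives the pumped J independently of the band origin. Successive J values change this separation by roughly 3 to 4 cm⁻¹, so the answer should be clear. Use one of the twelve good lines as a control. If J differs, relabel the level and recalculate the probe, or choose another pump line if you need the original level. Changing between Q and either P or R also flips the upper e/f label.

If J is right, the signals probably fall only near neighbouring predicted lines, rather than exactly on them. In that case, check that your constants belong to the right vibrational state and e/f component, particularly where bending is excited. After that, consider a perturbation or extrapolation beyond the fitted range. Plotted against J, a local crossing gives an abrupt deviation, often changing sign, while inadequate constants give a smooth drift. Either way, use differences between measured term values, or keep the probe frequencies you have already found.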